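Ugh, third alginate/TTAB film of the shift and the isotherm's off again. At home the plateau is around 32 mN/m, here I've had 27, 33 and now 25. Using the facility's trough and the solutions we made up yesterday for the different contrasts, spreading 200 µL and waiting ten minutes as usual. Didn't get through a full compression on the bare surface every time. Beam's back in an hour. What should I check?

My best bet is contamination or leftover TTAB on the trough, since the values scatter both ways and the bare surface wasn't always checked. Spend fifteen minutes cleaning the trough and barriers with the facility's approved solvent and plenty of pure water, and rinse the syringe. Refill, compress fully and aspirate until the rise stays below about 0.3 mN/m.

Next, check the sensor. Use a fresh, soaked paper plate or a flamed platinum one, and confirm that clean water reads about 72 mN/m. Zero it before every spreading, because zeroing on a dirty surface shifts the whole curve.

Then run the solution that gave 25 again, matching your home temperature, subphase and barrier speed. Scale the 200 µL if this trough's area differs, and watch for leaks past the barriers.

If you get about 32, carry on. If it's still off, suspect the solutions, especially if each odd value came from a different contrast. Alginate/TTAB aggregates can grow or settle overnight, so look for sediment and mix a fresh batch at your usual sample age, allowing for deuterated TTAB's higher molar mass. Start that now if someone is free.

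If you're still stuck when the beam returns, measure the bare subphases first to buy time. Flag the 27 and 25 films for repeats, and make the bare compression compulsory from here on.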